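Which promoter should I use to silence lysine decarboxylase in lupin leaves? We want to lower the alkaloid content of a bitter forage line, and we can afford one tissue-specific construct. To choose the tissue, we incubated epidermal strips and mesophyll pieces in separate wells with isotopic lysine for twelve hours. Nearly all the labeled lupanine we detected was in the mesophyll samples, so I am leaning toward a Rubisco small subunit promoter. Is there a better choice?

Your strips spent twelve hours away from the leaf. Lupin epidermis kept in medium can lose almost its entire alkaloid pool in half that time, so those wells cannot tell you where to silence. In narrow-leafed lupin the epidermis is a major producer, and a mesophyll construct could miss it. That evidence is limited to one cultivar, so test your line before cloning.

Stand whole leaves with their cut petioles in 5 mM ¹³C₆,¹⁵N₂-L-lysine, with unlabeled lysine for controls. Collect three or more at each of 0, 6, 10, 18 and 24 hours. Only then strip the lower epidermis, freezing strip and remainder at once.

Use LC-MS to compare labeled lupanine per tissue mass and percent labeling, which is 100 × labeled / (labeled + unlabeled). The source should tend to pull ahead in both, without simply having received more labeled lysine. Fast import could mimic that lead, so also measure lysine decarboxylase transcripts in fresh fractions. Choose a promoter active in the tissue on which these measurements agree.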